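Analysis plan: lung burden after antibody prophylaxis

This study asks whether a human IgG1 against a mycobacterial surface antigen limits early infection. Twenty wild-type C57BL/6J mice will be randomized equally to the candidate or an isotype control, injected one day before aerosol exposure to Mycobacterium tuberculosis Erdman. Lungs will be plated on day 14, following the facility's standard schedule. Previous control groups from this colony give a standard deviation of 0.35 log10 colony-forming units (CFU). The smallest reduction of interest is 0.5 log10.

The day 14 endpoint will be retained. A standard harvest date needs reconsidering when it is transferred to mice whose Fcγ receptors have been replaced with human ones. Untreated animals of that kind can have low lung burdens at two weeks, leaving less room to detect protection, and are better read at about three weeks. Here the antibody is human, but the recipients are wild-type C57BL/6J, for which two weeks is workable.

The primary outcome will be log10 CFU per lung, counted blind to treatment. Groups will be compared with a two-sided Welch's t test at the 5% level, and the mean difference will be reported with its 95% confidence interval. For 80% power, the approximate requirement is 16 × (0.35/0.5)², or eight mice per group, so ten provides a modest margin.

Control burdens will be reported alongside the detection limit to confirm that the target reduction was measurable. If any lungs yield no colonies, those values will be treated as left-censored and a Tobit model will replace the t test.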